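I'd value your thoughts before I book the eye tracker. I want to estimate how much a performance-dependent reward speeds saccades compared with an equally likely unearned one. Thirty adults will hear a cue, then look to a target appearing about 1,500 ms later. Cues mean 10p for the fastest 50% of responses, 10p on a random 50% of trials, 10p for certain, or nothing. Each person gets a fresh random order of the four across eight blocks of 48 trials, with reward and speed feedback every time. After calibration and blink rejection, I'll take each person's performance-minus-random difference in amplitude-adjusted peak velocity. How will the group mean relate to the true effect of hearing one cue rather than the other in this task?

On the face of it, your group mean should estimate the cue effect directly, since reward probability is matched and amplitude is accounted for. What could undo that is carryover, because winning 10p may invigorate the next saccade. To bias the difference, though, performance cues would have to follow wins more often than random cues do. With a fresh random order for each person, both inherit the same mix of histories on average. Carryover then just adds noise, which roughly 96 trials per cue in each of 30 people will largely average out.

So the direct reading holds, and your mean is an essentially unbiased estimate of the true cue effect in this task.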